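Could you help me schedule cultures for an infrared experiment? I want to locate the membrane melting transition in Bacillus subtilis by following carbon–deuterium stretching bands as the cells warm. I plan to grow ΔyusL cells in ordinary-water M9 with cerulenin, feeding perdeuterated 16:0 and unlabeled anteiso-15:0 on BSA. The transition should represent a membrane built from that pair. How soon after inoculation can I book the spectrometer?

Book it after a pilot culture has given you a passage count. Leftover native chains will be invisible in your carbon–deuterium bands, yet they can shift the transition.

Two 1:20 transfers look sufficient on paper, leaving 0.25% of the starting lipid. In heavy-water minimal medium, however, this strain reportedly needs five to eight to lose its native chains and adjust to feeding. The number for ordinary water is yours to establish.

First decide how much native lipid your measurement can tolerate. Titrate fresh cerulenin to a dose that stops growth unless fatty acids are supplied, and carry an unfed, inhibited flask alongside the pilot. If that flask grows, retitrate and begin again.

Dilute the fed culture 1:20 whenever its OD600 reaches 0.8–1.0, noting how long regrowth takes. Analyze the starter and every passage by GC/MS for the chains you did not feed. If any linger, continue passaging and look for them in a blank of medium plus BSA.

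Take cells to the spectrometer once those chains are under your limit and successive regrowth times agree.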